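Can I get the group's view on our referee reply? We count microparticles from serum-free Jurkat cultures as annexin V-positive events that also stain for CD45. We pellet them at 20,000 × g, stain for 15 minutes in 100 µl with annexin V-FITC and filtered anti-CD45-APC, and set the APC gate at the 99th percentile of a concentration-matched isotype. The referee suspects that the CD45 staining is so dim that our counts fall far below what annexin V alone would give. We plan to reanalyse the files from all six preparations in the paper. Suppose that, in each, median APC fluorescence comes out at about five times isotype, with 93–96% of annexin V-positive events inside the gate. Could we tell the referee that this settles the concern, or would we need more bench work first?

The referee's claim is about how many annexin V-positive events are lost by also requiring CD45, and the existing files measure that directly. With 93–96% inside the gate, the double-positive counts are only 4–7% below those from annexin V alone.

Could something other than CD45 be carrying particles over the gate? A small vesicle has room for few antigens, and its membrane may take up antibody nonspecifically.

An isotype need not stick to the same degree, so I can't exclude that from these files. What matters is whether it would change the answer to the referee. Suppose, at the extreme, that all the APC signal came from sticking. We would still have counted 93 to 96 of every 100 annexin V-positive events, and dropping the CD45 requirement would still recover only the other four to seven. Specificity would matter for a claim that each particle carries CD45, but the size of this gap does not depend on it.

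Vesicles too small to pellet or detect are missing from both counts, so they cannot create the proposed shortfall either. Likewise, a clump is one event under either counting rule. Both could affect absolute particle numbers, but the comparison is between two ways of gating the same recorded events. Since the six preparations are the very ones we reported, there is no extrapolation to other samples.

If the reanalysis comes out that way, I'm confident it settles this concern without more bench work. I'd send the paired counts for all six preparations and say that the APC gate retains 93–96% of the annexin V-positive events we detect.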